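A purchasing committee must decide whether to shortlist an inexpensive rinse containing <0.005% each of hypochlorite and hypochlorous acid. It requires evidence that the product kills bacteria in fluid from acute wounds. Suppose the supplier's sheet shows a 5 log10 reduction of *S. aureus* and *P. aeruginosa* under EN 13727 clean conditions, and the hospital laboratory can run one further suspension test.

**Does the sheet meet the requirement?**
No. Clean conditions overstate killing by several log10, and this rinse is inactive in tenfold-diluted acute exudate.

**What should the laboratory run?**
It should suspend bacteria in broth (15 g/L casein peptone, 5 g/L each of soy peptone and sodium chloride, pH 7.2), mix 1:1 with 3 g/L albumin, and wait two minutes. Adding four times that mixture's volume of rinse gives 2 g/L peptone and 0.3 g/L albumin. Survivors are counted after neutralizing at 1, 5 and 15 minutes.

**What if killing disappears?**
That mirrors its failure in exudate, so leave it off the shortlist.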